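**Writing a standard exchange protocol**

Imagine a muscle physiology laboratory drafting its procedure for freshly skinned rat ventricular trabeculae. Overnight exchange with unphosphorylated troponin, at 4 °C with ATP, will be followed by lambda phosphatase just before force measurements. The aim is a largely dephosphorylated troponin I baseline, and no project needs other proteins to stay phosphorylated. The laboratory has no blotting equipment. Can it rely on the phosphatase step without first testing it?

Yes. In this preparation, lambda phosphatase applied after exchange removes most troponin I phosphate, whereas exchange alone leaves about half, near 0.9 mol Pi/mol. It is omitting the enzyme that would need support from a Phos-tag blot.

The protocol should specify three rigor washes, then three with 1 mM MnCl₂ instead of EGTA. Follow these with 3,000 units/mL phosphatase in the manganese buffer for one hour at room temperature, and three ten-minute washes in relaxing solution. Treat every trabecula, set sarcomere length near 2.1 μm, and measure its baseline directly afterward.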